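A separation biases a measurement whenever some of the wanted material follows the portion that nobody examines.

Consider a membrane complex tagged with a ligand, partly digested and spun through a gradient. The complex may sediment normally while a strongly tagged fragment lingers near the top, perhaps freed by detergent. Collecting only the main peak then understates that region's share of the tag.

In bead purification of single-stranded DNA, the liquid's composition sets the boundary between kept and lost. Near 40% isopropanol, strands of 60 nucleotides mostly bind, whereas those of 30 mostly wash away. Neither product reveals what is missing from it.

**Worked case.**

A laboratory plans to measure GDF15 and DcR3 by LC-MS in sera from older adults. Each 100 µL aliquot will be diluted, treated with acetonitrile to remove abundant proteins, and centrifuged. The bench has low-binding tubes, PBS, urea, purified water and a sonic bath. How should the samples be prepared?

Only the supernatant will be examined, so whatever shifts the boundary of solubility also shifts the result. The pellet is the neglected fraction, and acetonitrile, like isopropanol, controls what enters it. Analogy cannot supply the next fact: added salt makes small proteins precipitate at lower solvent percentages. The evidence is qualitative and the mechanism unknown, but choosing PBS would sacrifice targets along with albumin and make both markers read low.

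Dilution in pure water preserves a window at 60–65% acetonitrile, where abundant proteins precipitate and these markers stay soluble. Add 100 µL of water and 300 µL of acetonitrile, sonicate for ten minutes at 20 °C, centrifuge at 12,000 × g for ten minutes, and dry the supernatant. A milder 50% leaves more albumin, and urea is unnecessary because acetonitrile itself partly unfolds proteins. Since serum contributes its own salt, confirm the window at this dilution by immunoblotting each marker in both fractions across 45–70%.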